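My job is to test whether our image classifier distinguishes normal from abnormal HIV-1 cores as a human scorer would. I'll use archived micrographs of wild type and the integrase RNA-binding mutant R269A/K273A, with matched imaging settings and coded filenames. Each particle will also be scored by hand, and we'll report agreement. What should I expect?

The obvious worry is that knowing the genotype would sway the scorer, but the coded filenames deal with that.

I also notice a mutant named for just one activity. When shared residues support two activities, the named one can get undeserved credit. That overlap exists here: R269A/K273A weakens INI1/SMARCB1 binding about as much as RNA binding, and folding, catalysis and LEDGF checks miss it. Explaining the abnormal cores would mean testing both partners.

But I'm only reporting agreement about shapes, and a malformed core is malformed whichever loss produced it. I expect more abnormal cores in the mutant set, and a working classifier should flag the same particles as the scorer. I'll run the comparison as planned, with no added binding assays.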